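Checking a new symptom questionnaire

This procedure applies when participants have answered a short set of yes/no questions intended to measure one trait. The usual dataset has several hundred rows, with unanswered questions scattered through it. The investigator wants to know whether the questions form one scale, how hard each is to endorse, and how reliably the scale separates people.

1. Leave blanks empty and fit the Rasch model by marginal maximum likelihood. Inserting each person's likeliest answer to an item turns a smooth probability into a step. Refitting cannot undo this, and the Q1 fit test may then reject a true model more often than not, even with wholly random gaps.
2. Report difficulties and reliability from that fit, and scalability H from pairwise tables. Filling with rounded personal means inflates reliability and H even when Q1 passes.
3. If a filled table is required, draw yes with probability 1/(1 + exp(difficulty − ability)), only for people answering over half the items. Drawing preserves natural scatter.
4. Repeat Q1 on complete cases, where false alarms stay near nominal. Distrust their parameter estimates, since skipping may depend on the trait.
5. Before dropping items, simulate from your fit, delete answers at your rates, both randomly and preferentially at low ability, and compare full analyses with and without deletion. This matters because the evidence for these rules is narrow and may not cover your scale.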